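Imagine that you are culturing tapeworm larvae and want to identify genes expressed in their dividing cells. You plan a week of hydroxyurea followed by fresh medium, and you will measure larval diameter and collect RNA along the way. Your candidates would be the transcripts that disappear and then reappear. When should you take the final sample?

Let DNA labelling tell you, because an animal can grow before proliferation has recovered. Juvenile liver fluke do exactly that: three days after a week of 25 mM hydroxyurea, they are bigger, yet EdU marks few nuclei. Your tapeworms may behave differently, so test them. Pulse with EdU and measure stem cell markers at the end of treatment and three and seven days later, beside untreated larvae of the same age. If both readouts return, sample then. If they don't, drop the reappearance rule and test candidates by in situ co-localisation with EdU in untreated larvae.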